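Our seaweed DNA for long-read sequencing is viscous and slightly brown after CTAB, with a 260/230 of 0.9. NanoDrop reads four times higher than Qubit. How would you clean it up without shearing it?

I would do a high-salt CTAB and chloroform re-extraction, followed by a gravity-flow anion-exchange column such as a Qiagen Genomic-tip. Your readings and the colour suggest polysaccharides and oxidised polyphenols, probably with RNA inflating the NanoDrop value. Trust the Qubit, and try half the sample first, since losing 50% is common.

Dilute to about 500 µL in TE and treat with RNase A at 100 µg/mL for 30 minutes at 37 °C. Bring to 1.2 to 1.4 M NaCl, 1% CTAB and 1% PVP, and warm at 55 °C for 15 minutes. Extract with an equal volume of 24:1 chloroform:isoamyl alcohol, rotating slowly for 10 minutes, and repeat until the interface is clean. Add 0.7 volumes of room-temperature isopropanol and spool the DNA if you can, because spinning brings down more contaminants. Wash twice in 70% ethanol, dry only briefly, and dissolve overnight in 10 mM Tris, pH 8. Use wide-bore tips throughout and never vortex.

For the column, dilute well in the recommended loading buffer, as viscous samples clog it. With only a microgram or two, use 0.45 volumes of AMPure beads instead, although polysaccharides can carry over. If impurities persist, size selection on a BluePippin often helps, and a caesium chloride gradient is the fallback when DNA is plentiful.

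Aim for a colourless solution with a 260/280 near 1.8, a 260/230 of about 2.0 or above, and NanoDrop within 1.5 times Qubit. Some viscosity is normal for long DNA, so measure the top, middle and bottom of the tube. Check size by pulsed-field gel or Femto Pulse, and for Nanopore, test a small library before committing the rest.

If the brown colour stays, the phenolics may be covalently bound, and starting again is quicker. Use young tissue, and wash the frozen powder two or three times in cold sorbitol buffer with 1% PVP and 1% mercaptoethanol before lysis, or isolate nuclei first.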